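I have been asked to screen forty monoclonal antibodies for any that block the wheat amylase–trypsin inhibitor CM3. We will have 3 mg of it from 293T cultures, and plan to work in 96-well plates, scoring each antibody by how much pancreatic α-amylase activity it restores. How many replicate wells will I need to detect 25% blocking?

The replicate number depends on the gap between inhibited and uninhibited wells, and I notice that I am taking that gap from the reputation of the native material. An isolated subunit from an expression host may not do what the natural complex does. When there is no effect to reverse, no amount of replication can reveal its reversal.

In this screen, amylase with CM3 would probably run as fast as amylase alone. All forty antibodies would look useless, including any real blockers, and the protein would be spent.

Recombinant members of this family can miss both advertised targets. Pichia-made 0.19, CM1 and CM3 inhibit neither amylase nor trypsin, and nor does CM3 from human cells, for reasons not yet known. Human-cell CM3 does inhibit α-glucosidase, though only one report says so. I will therefore titrate fresh protein against yeast α-glucosidase, starting at 0.1 U/mL and pH 6.8, with acarbose, mock-purified material and matched buffer as controls. If I get a dose response, I will choose a dose in its roughly proportional part, measure the gap and the scatter there, and calculate the replicates from those.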